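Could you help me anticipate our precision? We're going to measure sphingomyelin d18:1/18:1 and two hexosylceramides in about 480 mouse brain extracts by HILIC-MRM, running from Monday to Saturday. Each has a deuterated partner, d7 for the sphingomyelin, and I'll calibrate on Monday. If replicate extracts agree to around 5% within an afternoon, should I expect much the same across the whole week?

You may get that, but an afternoon's precision doesn't establish it. Although HILIC-MRM slopes are generally steady, a batch this large can drift, and sphingolipids are the most frequent cases. That can happen even with their own deuterated partners.

If your extracts share a drift, Monday's curve will multiply their concentrations by roughly the current slope divided by Monday's. A slope that rises by a quarter would turn a true 8 µM into about 10 µM, while neighbouring replicates could still agree beautifully. One averaged curve for the week would keep the same trend.

Here is what I would do.

1. Make room for at least one calibration series on every 96-well plate, and space the series evenly through the week.
2. Pool some brain homogenate for quality controls, and place six at regular intervals on each plate.
3. Seal aliquots of one calibration series and one pooled extract for reinjection on Monday, midweek and Saturday.
4. Follow each lipid's slopes and control area ratios in injection order.
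5. Calculate the controls twice, from Monday's curve and from the closest one, and compare the coefficients of variation. These give you your week-long precision.

For your sphingomyelin and d7 pair, calibrating locally in this way can bring a multi-day coefficient of variation down to about half its single-curve value. Use step 5 to learn the actual gain in brain, especially for the hexosylceramides, and whether the remaining scatter is acceptable.

If slopes change without the controls, inspect the calibrators first, as recalibrating may introduce error. If sealed aliquots are steady while plates disagree, look at preparation. If everything stays within replicate scatter, Monday's curve will serve for this batch. If slopes and controls move together, read every extract from the curve nearest to it in the queue.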